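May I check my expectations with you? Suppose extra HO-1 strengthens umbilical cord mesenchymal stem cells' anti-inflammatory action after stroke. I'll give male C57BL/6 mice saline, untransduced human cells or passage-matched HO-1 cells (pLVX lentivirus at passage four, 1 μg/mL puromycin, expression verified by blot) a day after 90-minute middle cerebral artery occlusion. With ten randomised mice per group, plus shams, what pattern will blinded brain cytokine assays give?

Only the HO-1 cells go through lentivirus and puromycin, so could that change what they are? These cells generally keep their markers and differentiation capacity through routine transduction and selection, and you've matched passage. Besides, their early effect after stroke comes mainly from secreted signals and needs no differentiation. To upset the ranking, the handling would have to cripple that activity, which seems unlikely. So, given your premise, I'd expect IL-1β, TNF-α and IL-6 to be lowest in shams, highest with saline, reduced by untransduced cells and reduced further by HO-1 cells, probably still above sham. The gap between the two cell groups will probably be the hardest to resolve with ten mice each.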